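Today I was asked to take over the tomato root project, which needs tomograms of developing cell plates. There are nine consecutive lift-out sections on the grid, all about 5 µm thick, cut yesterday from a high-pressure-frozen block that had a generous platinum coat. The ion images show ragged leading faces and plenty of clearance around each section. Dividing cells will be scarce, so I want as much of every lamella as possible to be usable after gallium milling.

My habit would be to polish the ragged faces gently and then coat them, but that sends the beam in through unprotected tissue. The generous coat went on the block, and yesterday's cuts made new tops. Their texture would probably run down the faces as grooves, spoil the coating and give me curtains, even with the current turned well down.

The tops therefore come first. Once I have checked the attachments, I will turn the grid square to the injector and lay down about 20 seconds of organometallic platinum. Then I can turn it square to the beam and polish through the cap at 30 kV and 1 nA. If a face looks ridged, the cap is my first suspect. Smooth faces get about 60 seconds of platinum at the 10° milling angle, followed by stepwise thinning to 150–200 nm.

The mechanism is inferred, and reports from other labs disagree about the benefit. I will finish an end section first and see whether cryo-TEM shows continuous platinum with smooth tissue behind it.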